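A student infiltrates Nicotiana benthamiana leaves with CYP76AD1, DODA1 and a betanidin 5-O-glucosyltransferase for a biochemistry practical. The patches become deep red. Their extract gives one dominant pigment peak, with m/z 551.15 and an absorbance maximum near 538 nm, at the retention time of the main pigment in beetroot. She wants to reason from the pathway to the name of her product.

CYP76AD1 and DODA1 generate betanidin, whose protonated ion has m/z 389. Glucosylation adds 162, giving 551 wherever the sugar attaches. The isomer therefore depends on the enzyme attaching it.

When this host receives no glucosyltransferase, its own enzymes probably favor position 6, making gomphrenin I the likely product and calling for standards of both isomers. Here, however, the student supplied an enzyme that targets position 5, and betanidin 5-O-glucoside is betanin. The beetroot retention match agrees with that deduction. She can report betanin and integrate the peak as usual.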